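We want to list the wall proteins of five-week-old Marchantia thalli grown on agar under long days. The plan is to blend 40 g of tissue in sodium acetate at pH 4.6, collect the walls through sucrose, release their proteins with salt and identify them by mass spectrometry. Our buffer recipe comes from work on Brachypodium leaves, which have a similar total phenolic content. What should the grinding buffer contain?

Blending mixes phenolics with oxidases, and the oxidized products attach to proteins. Marchantia browns severely despite ordinary phenolic totals, probably through wall-retained phenolics and abundant oxidases. Gel filtration cannot remove the color, so protection must precede blending.

Dithiothreitol (DTT) alone fails, probably because its reactive fraction, 1/(1 + 10^(pKa − pH)), is about 1/40,000 with pKa 9.2 and pH 4.6. We therefore need a reductant active in acid: tris(2-carboxyethyl)phosphine (TCEP). Combine fresh 10 mM TCEP with 20 mM DTT and about 1% polyvinylpolypyrrolidone, restore pH 4.6, and then blend.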